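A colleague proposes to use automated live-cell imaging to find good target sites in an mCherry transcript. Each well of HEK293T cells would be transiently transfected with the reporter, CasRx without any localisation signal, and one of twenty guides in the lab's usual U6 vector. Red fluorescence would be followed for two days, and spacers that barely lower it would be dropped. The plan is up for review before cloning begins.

The protein is well chosen, and it should stay untagged for localisation because adding an export signal weakens CasRx knockdown. The guide vector needs replacing. Even with CasRx in the cytosol, guides transcribed from U6 sit mostly in the nucleus. A modified U1 cassette makes capped guides that get out to the cytosol and lower reporter expression further. Reading the result with a microscope does nothing to change this, so the proposed cutoff could reject perfectly usable sites.

One new backbone will serve all twenty guides. It should carry the human U1 promoter, about 400 bp long, with transcription starting on an adenosine. The CasRx direct repeat and a 23-nucleotide spacer take the place of the snRNA body. Make sure that stem-loop 4 and the Sm site are gone, as the latter directs nuclear re-import, and that the native downstream region and 3′ box remain.

Add replicate wells with a non-targeting guide in that backbone as the fluorescence baseline. With these changes, the screen should go ahead.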